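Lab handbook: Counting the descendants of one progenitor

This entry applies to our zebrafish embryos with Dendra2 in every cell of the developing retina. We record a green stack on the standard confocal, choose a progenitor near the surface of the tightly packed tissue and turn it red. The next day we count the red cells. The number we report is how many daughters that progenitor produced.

Extra founders inflate the count, and 405 nm light creates them above and below the target. Use primed conversion, which needs no microscope modification.

1. Fit the NA 1.30 lens and mount the target about 20 µm, preferably under 50 µm, from the coverslip. This keeps conversion roughly 4–8 µm thick.
2. Meter 2–4 µW of 473 nm and 1–2 mW of 635 nm at the sample. Blue primes the protein, and the 500-fold stronger red converts it.
3. Run both simultaneously over a 4–5 µm circle inside the cell for several seconds to a minute. Use about 2 µs per pixel, because slow scanning widens the zone.
4. Check at 559 nm. Scan longer if necessary, but leave the blue low to avoid bleaching.
5. Inspect side views immediately and keep only embryos with one red cell, since extra founders will later resemble daughters.
6. Confirm in spare embryos that the label remains detectable and division continues normally, because effects on cell health are not established.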